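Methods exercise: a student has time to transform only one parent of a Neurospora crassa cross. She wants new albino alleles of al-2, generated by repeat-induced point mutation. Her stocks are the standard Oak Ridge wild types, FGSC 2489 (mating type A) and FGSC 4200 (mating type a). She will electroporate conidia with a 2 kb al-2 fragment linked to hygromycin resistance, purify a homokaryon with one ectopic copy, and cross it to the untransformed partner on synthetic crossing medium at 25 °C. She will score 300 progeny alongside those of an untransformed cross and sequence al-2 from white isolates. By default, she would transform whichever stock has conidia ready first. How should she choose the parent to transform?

I need to know whether anything makes the two parents unequal here. Repeat-induced point mutation acts in haploid nuclei after fertilization and before fusion, so the duplication has to sit within one nucleus. One ectopic copy plus native al-2 provides that in either stock, and 2 kb of identical sequence is comfortably above the few hundred bases needed. Both copies are targets, while the partner's single copy is spared. About 150 of the 300 progeny will inherit the exposed native locus, so even if only a tenth of those were inactivated, she would get about 15 albinos.

Does mating type do anything beyond permitting the cross? Nuclei of both types undergo the process, and these stocks share nearly the same background. Either can serve as female or male, so choosing one to transform doesn't fix the direction of the cross. The mating-type locus and al-2 are both on linkage group I, but any linkage would affect which mating type the mutants carry, not how many arise.

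Next I consider what else the fragment does. Extra al-2 sequence can trigger quelling and make a transformant pale. That is less likely with a single copy, could happen in either stock, and is reversible silencing that sequencing distinguishes from mutation. The ectopic copy will also be unpaired in meiosis and could silence al-2 in the ascus. However, carotenoids aren't needed to make ascospores, whose dark pigment is melanin, and she scores colour later in vegetative growth.

The hygromycin marker could be damaged by mutation spreading from the repeat, but it has done its job once the homokaryon is purified, since progeny are scored by colour. The insertion could disrupt a fertility gene, but that depends on where the DNA lands and gives me no reason to prefer one stock. Both stocks make multinucleate conidia, and purification deals with the untransformed nuclei. The untransformed cross covers background albinos.

I find nothing that favours either parent. She should transform whichever stock has conidia ready first and carry on as planned.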